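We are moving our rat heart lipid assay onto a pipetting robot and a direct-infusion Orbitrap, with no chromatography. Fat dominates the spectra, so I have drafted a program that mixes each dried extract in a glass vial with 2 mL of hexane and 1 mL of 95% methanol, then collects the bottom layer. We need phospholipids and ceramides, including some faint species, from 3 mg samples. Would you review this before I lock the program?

The detail that matters is the 5% water in a method meant to detect faint ceramides. They follow cholesterol toward hexane as the methanol gets wetter, and this happens in the vial regardless of the detector. Relative to dry methanol, you can expect to lose over half their signal at 5% water, but only about a quarter at 2%. Healthy phospholipid peaks will not warn you.

Fill the reservoir with 98 volumes of anhydrous methanol plus 2 volumes of accurately measured water, and keep it covered. That still removes most triglycerides and cholesteryl esters.

Add class-matched standards, including deuterated ceramide, before extraction. They correct amounts but cannot rescue undetectable peaks. Keep your volumes, mix three times for 30 seconds, and centrifuge for five minutes. Dry the bottom layer under nitrogen at 30°C and infuse it less diluted than crude extract.

Your tissue and mixer need their own check. Run pooled extract in triplicate at 0%, 2% and 5% water, measure both layers, and lock in the lowest level that clears enough fat.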